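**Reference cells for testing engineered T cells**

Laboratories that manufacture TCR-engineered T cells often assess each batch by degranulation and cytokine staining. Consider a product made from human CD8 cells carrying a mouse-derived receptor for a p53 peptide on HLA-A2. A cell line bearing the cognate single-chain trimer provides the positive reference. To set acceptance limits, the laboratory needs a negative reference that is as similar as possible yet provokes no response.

The preferred starting point is the same trimer with valine 152 of the mature heavy chain replaced by glutamate. This α2-helix change, V152E, can abolish activation while preserving surface expression and CD8 function.

The classical hotspot mutation K66A is less dependable. Receptors differ in their reliance on that residue, and weakened recognition often suffices for activation. Moreover, linking the peptide does not ensure that K66A trimers are expressed normally. Such a reference could inflate the baseline while presenting less ligand.

Candidates are first expressed transiently with the cognate peptide, ideally V152E alongside several other helix mutants. After roughly three hours with the T cells, CD107a, IFN-γ and TNF must all be indistinguishable from responses to untransfected cells. The test is then repeated in stable clones with high, wild-type-matched expression. CD8 function is verified by showing that a nonstimulatory trimer bearing the mutation enhances responses to a little coexpressed agonist.

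Experience with V152E is confined to a few specificities in CHO cells. Each new receptor requires this validation, and transfer to other alleles cannot be assumed.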